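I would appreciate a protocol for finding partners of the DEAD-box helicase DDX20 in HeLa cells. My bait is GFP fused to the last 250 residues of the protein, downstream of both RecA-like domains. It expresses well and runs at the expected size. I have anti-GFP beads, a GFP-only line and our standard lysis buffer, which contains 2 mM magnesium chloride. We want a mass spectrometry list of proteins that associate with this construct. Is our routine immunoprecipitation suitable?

Yes, it is. Special handling becomes useful when a helicase bait releases its partners as it turns over ATP. One would then try stalling the wild-type enzyme with EDTA and compare that with added nucleotide. Your construct lacks both domains that form the ATPase site, so it has no such cycle to stall. Keep your usual buffer, including its magnesium.

1. Grow at least three independent cultures each of the bait and GFP-only lines. Check that the two proteins are expressed at similar levels, so that the control represents background fairly.
2. Rinse the cells in cold PBS and lyse them on ice for 20 minutes in your standard buffer with fresh protease inhibitors.
3. Clear the lysates at 16,000 × g for ten minutes at 4°C. Equalize total protein and save a little of each input.
4. Rotate each lysate with the same amount of equilibrated anti-GFP beads for one hour in the cold, handling bait and control together.
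5. Wash three times in lysis buffer, then remove detergent with the rinses your facility recommends. Move the beads to clean tubes at the last rinse.
6. Blot a small portion for GFP to verify that intact bait was captured. Submit the rest for digestion and mass spectrometry.
7. Rank proteins by reproducible enrichment over GFP alone, correcting for multiple testing.
8. Confirm the leading candidates by reciprocal immunoprecipitation. For RNA-binding proteins, repeat with RNase to see whether RNA bridges the association.

Report the hits as partners of the C-terminal region. Before extending any claim to the whole protein, check that endogenous DDX20 also recovers that candidate.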